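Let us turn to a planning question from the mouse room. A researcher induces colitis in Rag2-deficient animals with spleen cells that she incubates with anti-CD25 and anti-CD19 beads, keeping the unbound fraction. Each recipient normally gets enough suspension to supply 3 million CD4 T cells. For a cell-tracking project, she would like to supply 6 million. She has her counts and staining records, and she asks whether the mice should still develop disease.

They should, and she can go ahead. Recall when a bigger inoculum backfires. Three things must arrive together: a large conventional CD4 pool, around 6 million cells; B cells, of which 10 million suffice; and Foxp3+ cells lacking CD25, for which about 1% of CD4 cells is enough. That mixture rebuilds regulatory T cells in the host, which is why doubling CD25-depleted whole spleen can keep mice well.

Now look at her beads. Anti-CD19 removes B cells, and converted regulatory cells need B cells to accumulate. Her larger dose is missing an essential ingredient, so the ordinary expectation of colitis holds.

She proceeds as for any dose change. First, she stains the final suspension for CD4, CD25, Foxp3 and a B cell marker such as B220. Multiplying each fraction by the viable count gives the number injected and serves as her routine depletion check.

Second, she divides 6 million by the CD4+CD25− fraction to get the total per mouse. If that fraction is 0.30, she injects 20 million cells. She has no reason to stay at 3 million T cells, or to sort out residual Foxp3+ cells, which can bring deaths before four weeks.

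Third, she runs her first few recipients beside the established dose, with normal welfare monitoring and histology fixed at about day 28. What we know about these doses comes from limited evidence, and microbiota and depletion efficiency vary, so this shows her the severity in her own room.

Fourth, she measures Foxp3+ cells among blood CD4 cells on days 14 and 28. A few percent at the later bleed would fit disease, whereas protected animals tend toward 8 or 9 percent. Treat those as rough guides.

Finally, she reads the colon sections, because neither weight gain nor regulatory cell frequency rules out inflammation. She can plan her tracking project around 6 million CD4 cells.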